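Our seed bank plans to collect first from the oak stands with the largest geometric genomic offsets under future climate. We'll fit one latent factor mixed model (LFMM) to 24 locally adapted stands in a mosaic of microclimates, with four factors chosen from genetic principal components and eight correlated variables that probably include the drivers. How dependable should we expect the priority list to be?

Most reviewers would ask about shared ancestry, but your latent factors already address that. I'd look at how many near-duplicate predictors a small dataset must untangle. When it can't, it often gives them large opposing coefficients, which balance only while the predictors keep their usual relationship.

Wherever projected change breaks that relationship among your eight variables, the offset will probably be exaggerated. You could spend the season collecting from fairly secure stands while threatened ones wait. I suspect an unstable list, though I'm extrapolating from simulated introductions.

Give each standardized variable an LFMM of its own, since recounting shared effects can do less harm than estimating them badly. Join the eight effect vectors into B, with a row for each of L SNPs, and calculate dᵀBᵀBd/L, where d is a stand's projected change on the same scale. Refit both versions, leaving out one stand at a time. The stacked version should be steadier, and I'd start with the stands it consistently puts highest.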